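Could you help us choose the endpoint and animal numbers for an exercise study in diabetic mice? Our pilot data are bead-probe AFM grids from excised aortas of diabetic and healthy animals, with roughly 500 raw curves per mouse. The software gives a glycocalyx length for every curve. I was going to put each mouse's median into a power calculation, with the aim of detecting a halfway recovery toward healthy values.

Hold off on the power calculation, because those medians mix coverage with length. Excised aorta has bare patches that often stiffen with depth, and the software reads them as short brushes on stiff cells. You could design a study around thickness when only coverage changes.

1. Start from all the curves, including those without a modulus plateau, since excluding them can remove bare sites.

2. Fit F = (16/9)E√R δ^(3/2) near contact and near maximum load for shallow and deep moduli. R is bead radius and δ is indentation.

3. From the deep fit's contact position Z₀, compute h = Z₀ − Z + d + δ, where d is deflection and piezo position Z increases toward the tissue. Fit F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9 for provisional length L and grafting density N.

4. Fit a two-component Gaussian mixture to log deep modulus and log L, keeping the best of many random starts. Give each curve its most probable label. Long and soft means covered, while short and stiff means bare.

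5. Verify the split, because you will always get one. Labels should map into patches, and covered sites should have shallow moduli around 0.1–0.5 kPa. Partial hyaluronidase digestion should shift curves into the bare cluster without moving the centers much.

6. Keep L, N and the deep modulus for covered sites. Keep only the shallow modulus for bare ones.

7. Per mouse, calculate covered fraction, covered-site length and both cell moduli, averaging lengths and moduli logarithmically. Add effective coverage, the covered fraction times mean covered-site NL.

Now calculate sample sizes for coverage and length separately, using between-mouse variation and half of each pilot difference. Coverage can fall before length does, so it may be your better endpoint. The evidence behind this approach is limited, so budget tissue for the digestion check.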